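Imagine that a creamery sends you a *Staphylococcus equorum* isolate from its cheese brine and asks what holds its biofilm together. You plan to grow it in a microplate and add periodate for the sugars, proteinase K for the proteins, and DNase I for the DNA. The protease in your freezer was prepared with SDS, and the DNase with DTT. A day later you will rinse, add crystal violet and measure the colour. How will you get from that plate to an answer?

Most of you would look for the wells that fade, and cross off any polymer whose wells don't. Let me explain why you mustn't cross things off so quickly.

These treatments can make a biofilm darker. Take *Tetragenococcus halophilus*, grown for two days in six percent salt. Give it a day with periodate and the staining goes up. Give it proteinase K from a stock containing SDS and, again, up. It is DNase I, from a stock containing DTT, that takes the staining down, so in that system DNase I is what you choose for a lower signal. We can't assume that your cheese isolate follows the same pattern, which means your plate has to be readable in either direction.

Remember what purple means. It tells you how much stuff survived the rinse, combined with how much dye that stuff holds. One number cannot give you both. So darker wells alone don't show that you have more biofilm, and they don't show that the polymer you attacked was never there.

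Here is what you do. First, write out every ingredient of each stock. Second, make a partner solution that omits only the active reagent. The protease's partner keeps its SDS, and the DNase's partner keeps its DTT. If you used bare Tris, you would be changing two things at once. Third, add equal volumes of each stock and its partner to separate wells of one plate. Fourth, incubate, rinse and stain them all together, and subtract your blank.

Now read the pairs. Is the protease above its partner? Then the enzyme itself raises staining, and that is all you claim. Is the protease or periodate below its partner? Then the textbook reading holds, and that polymer contributes. Is the DNase lower? Report reduced staining. Send the creamery an answer based on the pairs in which the colour fell.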